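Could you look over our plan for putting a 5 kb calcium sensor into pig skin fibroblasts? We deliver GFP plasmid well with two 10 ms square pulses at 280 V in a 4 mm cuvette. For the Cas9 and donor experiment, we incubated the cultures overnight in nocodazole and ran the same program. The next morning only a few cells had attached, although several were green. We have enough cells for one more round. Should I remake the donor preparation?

Sparse plates like these can arise when a pulse chosen for untreated fibroblasts is applied to arrested ones. A night in nocodazole can make a comfortable voltage lethal, so test that before blaming your donor.

Arrest a small batch with 0.7 µg/ml for 15 hours. Pulse portions at 210, 240 and 280 V, about 75%, 85% and 100% of your normal setting. Seed an equal arrested portion without pulsing. Tomorrow, divide each live count by that control's count, and favor the voltage giving the most living green cells.

I would also try dropping the arrest, which offers only a slight editing benefit. Include 7 µl of 2.5 mg/ml nocodazole in a 250 µl cuvette mixture of untreated cells, giving 70 µg/ml. Use 280 V, plate without drug, and replace the medium 15–18 hours later. Apparent knock-in may rise severalfold.

This advice comes from a mouse reporter line, and experience elsewhere is mixed. Run a matched DMSO cuvette before committing your pig cells, and amplify and sequence both junctions around day ten.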